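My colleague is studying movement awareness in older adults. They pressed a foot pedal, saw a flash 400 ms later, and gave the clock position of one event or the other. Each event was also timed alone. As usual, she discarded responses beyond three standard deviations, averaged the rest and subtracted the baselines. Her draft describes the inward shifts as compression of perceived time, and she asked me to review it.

With pedal and flash 400 ms apart, answering about the wrong one on 3% of trials would shift each average about 12 ms inward. Trimming can miss these answers and delete real, intermittent binding.

She should restore all trials, time them from the pedal, and fit each person's reports as a mixture of their two baseline distributions, placed at the event times, with weight p on the wrong event. Before claiming compression, she should compare that fit by AIC with a null model (p = 0) and causal-inference models.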